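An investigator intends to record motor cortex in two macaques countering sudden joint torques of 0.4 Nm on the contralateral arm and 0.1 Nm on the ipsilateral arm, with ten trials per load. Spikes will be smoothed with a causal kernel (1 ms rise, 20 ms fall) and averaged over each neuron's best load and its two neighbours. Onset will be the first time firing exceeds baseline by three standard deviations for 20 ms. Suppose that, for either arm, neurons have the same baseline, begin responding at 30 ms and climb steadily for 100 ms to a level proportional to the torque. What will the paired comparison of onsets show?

The signal begins as a rise in firing at 30 ms for either arm. Because both ramps last 100 ms and their heights scale with torque, the contralateral ramp is four times steeper. Averaging three loads over ten trials each reduces noise but preserves that ratio. The causal kernel then postpones part of every spike's contribution, delaying the ramp by up to about 20 ms.

The main risk enters at the threshold, which discards everything below three baseline standard deviations. Identical baselines give identical thresholds, so the unsmoothed ipsilateral ramp takes four times as long to reach the criterion. The 20 ms persistence rule rejects brief fluctuations but cannot recover the hidden start of the response. This bias would be negligible only if even the weak response cleared threshold within a few milliseconds.

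A rough estimate shows how far that is from being true. A Poisson-like baseline of 20 spikes per second, smoothed this way and averaged over 30 trials, has a standard deviation near 4 spikes per second, putting threshold about 12 above baseline. A contralateral rise of 60 spikes per second would be detected at roughly 65 to 70 ms, including smoothing. The corresponding ipsilateral rise of 15 would be detected at roughly 130 ms. Weaker ipsilateral responses might never qualify, dropping those neurons from the paired comparison and leaving only the strongest responders.

The comparison will therefore show ipsilateral onsets consistently later, probably by tens of milliseconds, although the true latencies are identical. Pairing cannot remove a bias that has the same direction in every neuron. The investigator should choose torques that match response sizes, or fit a baseline-plus-ramp model with separate onset and slope while accounting for the kernel. Thinning the contralateral response to the ipsilateral size, with baseline rate and noise restored, would show how much delay the method itself creates.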